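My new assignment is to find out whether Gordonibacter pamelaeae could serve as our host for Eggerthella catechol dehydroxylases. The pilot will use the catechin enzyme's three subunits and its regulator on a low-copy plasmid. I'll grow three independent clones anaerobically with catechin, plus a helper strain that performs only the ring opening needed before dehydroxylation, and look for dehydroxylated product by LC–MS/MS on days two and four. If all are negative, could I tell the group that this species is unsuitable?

I would be blaming the recipient without knowing that I had given it enough to work with. A list of subunits describes the finished enzyme, but may omit much of what a cell needs to make it run. The extra proteins probably handle maturation and electron transfer, and even a close relative may lack compatible versions.

In G. urolithinfaciens, a perfectly good host, the catechin enzyme needs its accessory set. I can't be sure that G. pamelaeae behaves likewise, but a pilot that a good host would fail cannot justify rejecting this one.

Could I just add whatever looks like a chaperone? The dopamine locus argues against it. Its five required accessory genes include one labelled hypothetical and one with a helicase domain, while its predicted membrane anchor can go. Nor should I borrow a set, given that the catechin accessories don't support the dopamine enzyme.

I'll therefore take the catechin enzyme's own cluster, with every adjacent gene that catechin induces, whatever it is called. I'll compare related clusters to check the limits and include the shared accessory genes at one end of this tandem array, which are constitutive and so won't appear among the induced genes. That plasmid will go into both Gordonibacter species. Only if G. urolithinfaciens makes product and G. pamelaeae doesn't will I report a problem with the new host.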